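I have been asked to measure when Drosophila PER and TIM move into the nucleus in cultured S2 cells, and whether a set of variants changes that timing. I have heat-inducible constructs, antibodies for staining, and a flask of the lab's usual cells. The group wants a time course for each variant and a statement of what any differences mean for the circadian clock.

Before I touch the variants, I need to know whether these cells import the wild-type proteins well. TIM carries PER into the nucleus by binding importin α1, and some sublines appear to have too little of it. If I induce only PER and TIM, every construct could wait at the same bottleneck and look equally slow.

The decisive step is therefore a wild-type pilot with either full-length importin α1 or empty vector, accompanied by an immunoblot for endogenous importin α1. Earlier or fuller entry with the supplement means capacity is limiting. I must keep the importin-β-binding domain, since removing it tightens TIM binding but impairs import.

While capacity is limiting or untested, I will transfect inducible PER, inducible TIM and a fixed amount of constitutively expressed importin. Matched unsupplemented wells stay in, because excess importin might conceal a mild defect.

I need three controls with added importin. PER alone should remain cytoplasmic, TIM alone should stain uniformly in up to half the cells, and TIM with a mutated nuclear localization signal should keep both partners out.

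About two days after transfection, I will heat-shock at 37°C for 30 minutes and fix at 0, 1, 2, 3, 4, 6 and 8 hours. Supplemented entry may start before two hours. I will blind-score at least 100 cells per condition, count nuclear and uniform cells separately, and compare onset and plateau within one subline.

If entry is efficient unaided, I may omit the supplement and confirm dependence by importin α1 knockdown, expecting cytoplasmic PER and TIM but nuclear CLOCK.

If importin shortens the lag, I will report that import capacity contributes. Evidence for low endogenous levels is thin and largely indirect, hence my blot. A real timing step remains possible, but extra importin does not appear to change period in flies, so clock claims need confirmation in pacemaker neurons.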